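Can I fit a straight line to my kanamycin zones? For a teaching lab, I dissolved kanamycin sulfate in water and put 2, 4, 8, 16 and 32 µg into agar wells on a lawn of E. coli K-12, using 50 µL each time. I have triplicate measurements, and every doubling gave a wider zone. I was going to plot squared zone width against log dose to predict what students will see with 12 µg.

Best answer: Inhibition zones do not always grow with dose: a hydrophobic peptide applied in organic solvent can give its widest zone at a low dose and none at ten times as much. Your compound, though, is freely soluble, was applied in water, and gave steadily widening zones, so your plan is right. Measure the width x from the well's edge to the zone's edge, fit x² = a + b log(dose), and check the residuals. Insert 12 µg and take the square root. Keep any other predictions between 2 and 32 µg.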